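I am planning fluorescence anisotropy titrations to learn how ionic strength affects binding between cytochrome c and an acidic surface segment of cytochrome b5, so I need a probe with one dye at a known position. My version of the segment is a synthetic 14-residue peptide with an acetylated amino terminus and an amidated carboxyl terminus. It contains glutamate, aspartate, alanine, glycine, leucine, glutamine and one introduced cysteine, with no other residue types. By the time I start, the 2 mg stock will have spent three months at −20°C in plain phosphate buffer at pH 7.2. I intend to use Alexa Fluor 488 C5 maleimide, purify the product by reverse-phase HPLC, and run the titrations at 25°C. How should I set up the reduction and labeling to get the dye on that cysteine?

Do I need to reduce at all? Three months in phosphate without reductant may have produced some disulfide dimer, even frozen, so I would. TCEP is convenient because DTT would compete strongly for the dye, and a peptide this small is awkward to desalt.

Is TCEP harmless to the labeling? Not entirely, since it also reacts with maleimides. A large excess could consume the dye, but a small amount can be outnumbered, and HPLC will remove the adduct. Its hydrochloride is acidic, so I would neutralize it just before use.

Could the dye land elsewhere? There is no lysine or histidine, and the amino terminus is acetylated, leaving the thiol as the only plausible target at pH 7. That cap also prevents the thiazine rearrangement seen with a free amino-terminal cysteine.

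Could storage have damaged anything else? Sodium phosphate can acidify on freezing, and aspartate can isomerize, but backbone changes should be slow at −20°C. Neither gives the maleimide another site.

Will the dye disturb the measurement? It adds negative charge, which could strengthen binding to basic cytochrome c and alter the salt dependence. The heme may also quench it, weighting the anisotropy toward free peptide. These risks affect interpretation, but not where the dye attaches.

How much reagent do I need? At roughly 110 Da per residue, 14 × 110 gives 1,540 Da, so 0.5 mg is about 500 µg ÷ 1,540 = 0.32 µmol. I would refine that with the supplier's mass and peptide content, since there is no useful absorbance at 280 nm.

I would therefore use standard labeling. Bring that portion to about 0.5 mM in degassed 50 mM phosphate with 1 mM EDTA at pH 7.0, and reduce with one equivalent of TCEP for 30 to 60 minutes. Add three equivalents of dye freshly dissolved in dry DMSO, leave for two hours at room temperature in the dark, quench with DTT and purify by HPLC.

I am highly confident that the main product will carry one dye on the cysteine, possibly eluting as two diastereomers. My two precautions are to confirm its mass, and to compete it against unlabeled peptide at low and high salt to reveal any contribution from the dye.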